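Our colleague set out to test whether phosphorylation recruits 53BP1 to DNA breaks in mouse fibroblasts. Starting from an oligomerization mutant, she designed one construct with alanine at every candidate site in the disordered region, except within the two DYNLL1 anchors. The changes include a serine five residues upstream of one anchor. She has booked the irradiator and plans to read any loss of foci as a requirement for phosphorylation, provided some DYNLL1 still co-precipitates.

That reading would be unsafe. DYNLL1 binds beyond its anchor, so the upstream alanine can itself weaken binding and add to any defect at the second motif. Without oligomerization, foci can fail while a DYNLL1 band remains visible. She should restore each entire footprint, covering the anchor, at least five preceding residues and a short downstream margin. Sites inside belong in separate mutants, individually and together, compared for binding and foci with parent and anchor-disabled controls in the same backbone. Losing both binding and foci would not establish a role for phosphate.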